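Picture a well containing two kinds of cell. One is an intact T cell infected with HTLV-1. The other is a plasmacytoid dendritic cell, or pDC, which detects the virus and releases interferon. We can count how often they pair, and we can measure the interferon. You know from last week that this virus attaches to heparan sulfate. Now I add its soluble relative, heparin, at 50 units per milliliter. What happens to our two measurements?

You should expect both to go up. If you said down, you were imagining a free particle surrounded by decoys. These particles are buried in a coat on the infected cell, the viral biofilm, where decoys probably have trouble competing. And a long, charged molecule can hold two things at once, perhaps the coat and the pDC. That explanation is an inference, and even the direction rests on little evidence, so here is how you test it.

First, ask whether touching matters. Try supernatant alone, and try a 0.4 micrometer transwell. Use a soluble TLR7 agonist to show that the pDCs work and to see whether heparin changes their responsiveness.

Next, culture about twenty thousand of each cell with a range of heparin doses, including none. Read interferon at twenty to twenty-four hours, always comparing the same donor and the same infected line.

Meanwhile, count contacts at four to five hours. You need fluorescent infected cells, low-adherence plates and a gentle harvest. Fix, stain the pDCs for CD123, and take about eight thousand events on an imaging cytometer. Look at the pictures to confirm real pairs. Your frequency is pairs divided by the sum of pairs, lone pDCs and lone infected cells, so keep the starting ratio constant.

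Then repeat the stimulation using biofilm extracted without heparin, which might otherwise loosen it. If adding heparin afterward still boosts interferon, pairing between cells cannot explain everything.

Finally, measure transmission to reporter T cells, which may not budge, and include the envelope's receptor-binding domain to show what real inhibition looks like.

Extra pairs and extra interferon, with a steady agonist response, point to adhesion. Don't carry that prediction over to free virions, damaged matrix or another virus. Always ask where the virus is sitting before you call something its inhibitor.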